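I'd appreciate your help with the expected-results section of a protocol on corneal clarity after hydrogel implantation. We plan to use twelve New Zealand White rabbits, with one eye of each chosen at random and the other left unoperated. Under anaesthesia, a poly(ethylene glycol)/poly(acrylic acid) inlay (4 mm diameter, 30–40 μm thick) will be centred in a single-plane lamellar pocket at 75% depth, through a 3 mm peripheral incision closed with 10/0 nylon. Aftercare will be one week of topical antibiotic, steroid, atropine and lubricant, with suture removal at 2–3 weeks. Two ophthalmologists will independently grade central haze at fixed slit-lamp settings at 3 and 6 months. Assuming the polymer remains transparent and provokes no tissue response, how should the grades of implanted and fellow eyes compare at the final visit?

At six months, central haze grades should be essentially the same in implanted and fellow eyes, with both at or near zero. An occasional implanted eye may receive a trace grade, but a consistent difference is unlikely.

Because the fellow eyes are unoperated, any lasting surgical scar could be attributed to the inlay. For that to matter, though, the scar would have to be central and persist for six months. The incision and suture will probably leave a small mark, but it lies in the periphery, outside the graded area. Dense central haze mainly follows injury to the overlying epithelium and its basement membrane, which lets profibrotic signals reach the stroma and sustain myofibroblasts. A smooth, deep pocket leaves those layers intact centrally and usually heals with very little opacity. Early oedema and mild interface haze should fade over weeks to a few months, and the sutures will have been out for over five months by the final visit.

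For the protocol, you could write: “Central corneas are expected to be clear at six months, with no meaningful paired difference in haze grade between implanted and fellow eyes. Any faint interface haze at three months is expected to diminish or resolve. The inlay edge and a small peripheral incision scar may remain visible and will not be scored as central haze.”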